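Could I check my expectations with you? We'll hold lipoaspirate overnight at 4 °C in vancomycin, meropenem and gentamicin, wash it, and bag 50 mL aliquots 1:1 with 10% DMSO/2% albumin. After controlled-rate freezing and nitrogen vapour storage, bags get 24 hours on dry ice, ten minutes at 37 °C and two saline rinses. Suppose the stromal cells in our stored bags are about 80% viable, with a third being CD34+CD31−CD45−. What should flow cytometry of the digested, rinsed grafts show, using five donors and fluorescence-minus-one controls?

The step that catches my eye is the day on dry ice. That takes the bags from below about −150 °C to around −78 °C, above the glass transition of a DMSO solution at roughly −120 °C. The concentrated liquid between the ice crystals regains a little mobility, so could ice growth or solute damage kill cells, or remove one population preferentially?

For that to matter, the damage would have to build up within 24 hours. At −78 °C the remaining liquid is still extremely viscous, and deterioration generally takes weeks to months or longer. Cells routinely spend a night at −80 °C during freezing, or travel on dry ice, with little loss. Your final 5% DMSO and 1% albumin give reasonable protection, and this is a single warming step. With the bags kept buried in dry ice, I'd expect any effect to be smaller than the variation between digests. Shifting the cell mix appreciably would need substantial selective death, which is even less likely.

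The 80% in your stored bags also already reflects the antibiotic hold and the freeze. What remains is an ordinary thaw and rinse, with much of those ten minutes spent melting 100 mL of frozen material, so there is little exposure to warm DMSO.

I'd therefore expect the delivered grafts to look much like the stored material: about 80% viable stromal cells, with roughly a third CD34+CD31−CD45−, using the same digestion and parent gate. That is the fraction containing the adipose stromal and progenitor cells, and the rest will be mainly endothelial cells, leukocytes and pericytes. Your fluorescence-minus-one controls will place the marker boundaries. The five donors will scatter around those values, perhaps by five to ten percentage points as a rough guess, with no appreciable shift from the dry ice step.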